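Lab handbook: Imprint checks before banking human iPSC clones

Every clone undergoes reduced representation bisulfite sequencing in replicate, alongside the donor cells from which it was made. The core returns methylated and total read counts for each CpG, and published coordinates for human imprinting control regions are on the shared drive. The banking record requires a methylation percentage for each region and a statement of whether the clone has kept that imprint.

1. Plot each region with its gaps and 1–2 kb flanks before filtering, because published limits can exclude most informative CpGs.
2. Join or lengthen intervals only through runs that are about half methylated in donor cells and reproducibly depleted in a clone. Blanket padding dilutes scores.
3. Average percent methylation over the same adequately covered CpGs in every sample, so that scores are comparable.
4. Record original and revised scores and counts, and verify consequential changes with allele-specific data. Support for this practice comes from very few mouse loci.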